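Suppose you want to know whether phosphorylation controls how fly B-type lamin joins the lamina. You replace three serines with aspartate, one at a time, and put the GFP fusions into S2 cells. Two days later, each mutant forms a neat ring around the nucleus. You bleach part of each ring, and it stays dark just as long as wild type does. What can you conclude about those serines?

You cannot dismiss them yet. This lamin's farnesyl anchor can hold even a poorly polymerizing protein still at the envelope, fooling both measurements at once. So build wild type and every mutant twice, once with the CaaX motif intact and once with its cysteine changed to serine to block farnesylation. Repeat the imaging and bleaching, comparing each mutant with wild type of the same anchor status, in the same cells at similar expression. A defect appearing only without the anchor suggests that anchoring concealed it. Evidence for such masking is limited, so let those pairs decide for your sites.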